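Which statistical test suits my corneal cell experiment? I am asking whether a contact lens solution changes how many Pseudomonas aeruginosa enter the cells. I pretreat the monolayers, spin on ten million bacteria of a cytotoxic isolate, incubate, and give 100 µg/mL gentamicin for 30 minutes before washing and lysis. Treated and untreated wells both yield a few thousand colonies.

Before choosing a test, establish that those colonies came from inside cells. Just 0.03% of your inoculum surviving outside could explain them all.

Incubate the whole inoculum in cell-free medium with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes. Wash, plate everything, and select the lowest dose that reliably leaves nothing growing. Bordetella bronchiseptica can need about 1 mg/mL, but your organism requires its own titration.

Then repeat without spinning, because forced contact accelerates cytotoxicity, and leaky cells admit the drug and lose their internal bacteria.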